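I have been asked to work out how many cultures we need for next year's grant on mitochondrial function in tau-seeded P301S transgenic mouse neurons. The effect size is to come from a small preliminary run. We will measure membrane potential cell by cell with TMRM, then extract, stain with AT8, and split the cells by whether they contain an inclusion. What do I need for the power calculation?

The required number scales with variance divided by the squared difference, so halving the difference roughly quadruples it. My reference group therefore matters most. Extraction clears diffuse and punctate AT8 from inclusion-free neurons in seeded P301S cultures. It isn't established that this staining harms them, but if their mitochondria are affected, I could underestimate the difference.

I'll request unseeded P301S dishes, plus non-transgenic dishes with and without fibrils. Since labs disagree on these effects, I also need our own staining pilot, with seeded and unseeded replicates either extracted or fixed in 4% paraformaldehyde before any detergent. After confirming inclusions, I'll measure AT8 blind in the cells lacking them.

A seed-induced rise beyond replicate scatter means we classify without extraction, provisionally keeping diffuse or punctate cells as their own group. Without that rise, we just call inclusions with pFTAA.

If enough neighbours match unseeded P301S neurons in AT8 and TMRM, I can use them. Otherwise, I'll base the calculation on the unseeded reference and the variation between independent cultures.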